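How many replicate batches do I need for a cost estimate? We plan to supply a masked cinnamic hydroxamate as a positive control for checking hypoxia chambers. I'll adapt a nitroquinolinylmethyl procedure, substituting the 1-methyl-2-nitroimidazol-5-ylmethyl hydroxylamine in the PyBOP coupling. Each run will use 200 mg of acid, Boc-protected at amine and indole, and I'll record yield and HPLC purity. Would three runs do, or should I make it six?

Best answer: Before choosing a number, look at the substitution. You're treating an adapted process as established, although exchanging one group can turn a serviceable intermediate into one that won't keep. Repetition measures the scatter of a process, and can't tell you that you picked the wrong one.

The nitroquinolinylmethyl hydroxylamine couples well, whereas your replacement is unstable. That is simply an observed difference, still unexplained. Six runs would probably give you poor yields and an inflated price, and might persuade you that the control isn't worth supplying.

Spend your replicates on the route that bypasses this reagent. Prepare the Boc-protected hydroxamic acid, then O-alkylate it with the chloromethyl nitroimidazole. Deprotonate with 1.0–1.1 equivalents of sodium hydride in dry DMF at −5 °C for 20 minutes, add the same amount of chloride, and stir for 18 hours at room temperature. Include containment for a potent alkylator in your costs, and price small batches only, since sodium hydride in DMF can run away and must never be heated. After a pilot with O-attachment confirmed by carbon NMR, three runs are a reasonable start for a rough estimate. Add more if the alkylation yields scatter well beyond the expected 70–85%.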